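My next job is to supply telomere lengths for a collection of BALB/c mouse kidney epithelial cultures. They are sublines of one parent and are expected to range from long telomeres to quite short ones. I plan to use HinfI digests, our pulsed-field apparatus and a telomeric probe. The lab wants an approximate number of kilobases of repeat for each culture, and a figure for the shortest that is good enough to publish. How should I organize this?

I should sequence the shortest subline and estimate the gel's offset before quoting repeat lengths for the others. In C57BL/6-derived fibroblasts, mean HinfI terminal restriction fragment (TRF) length can exceed the sequenced median by around 10 kb, probably because some subtelomeres offer few places to cut. That size may or may not carry over to BALB/c epithelium, so I need my own estimate.

1. I'll load equal amounts of digested DNA from the sublines, longest through shortest, on a single pulsed-field gel. Equal loading matters because signal will stand in for the amount of repeat.

2. I'll measure each lane's mean TRF and its telomeric signal after denaturation, then fit mean TRF = intercept + slope × signal. The intercept is the length left at zero signal, which estimates the offset.

3. I'll repeat the gel to see whether the intercept holds steady. I'll also run the shortest sample on a constant-field gel to look for small fragments that the pulsed-field run missed.

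4. If the intercept is close to zero, little correction is needed. If it is sizable, stable and well below a culture's mean TRF, I'll try subtracting it. I'll mark those values as provisional, because subtraction hasn't been validated as a repeat measurement and can push short telomeres almost to zero.

5. For the publication figure, I'll prepare 10–20 µg of high-molecular-weight DNA for NanoTelSeq long-read sequencing, or 1–10 µg per sample if several are multiplexed. After sorting reads in descending length, I'll retain those above the running median telomere length plus 100 nucleotides, to limit truncation bias. I'll name the method beside the result, as its accuracy on standards of known length is still an open question.

If the intercept wanders, approaches a culture's TRF, or comes from gels that lose many short fragments, I'll drop the subtraction and sequence the affected cultures too.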